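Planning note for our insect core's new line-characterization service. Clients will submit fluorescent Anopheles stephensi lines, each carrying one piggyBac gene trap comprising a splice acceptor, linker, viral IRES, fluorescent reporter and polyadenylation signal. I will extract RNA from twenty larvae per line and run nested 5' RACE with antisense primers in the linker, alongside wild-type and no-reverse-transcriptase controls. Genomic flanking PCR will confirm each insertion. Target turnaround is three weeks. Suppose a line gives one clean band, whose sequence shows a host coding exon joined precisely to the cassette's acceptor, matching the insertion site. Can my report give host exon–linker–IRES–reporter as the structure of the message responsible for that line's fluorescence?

The first step is to establish what the band demonstrates. A precise exon-to-acceptor junction is a product of splicing, so genomic DNA cannot explain it. Mispriming or template switching is implausible given clean controls and agreement with the independently mapped insertion. A host–linker fusion transcript therefore exists, and with one insertion per line, the fluorescence cannot come from a second copy.

However, 5' RACE reads only upstream of its primers. Linker primers reveal nothing about the IRES or reporter, and cannot detect any message lacking the linker. One clean band would appear even if most reporter RNA had a different structure.

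Inferring the rest is reasonable when the IRES is known to work in the host, as the common viral elements do in mammalian gene traps. Here the element is unspecified and the host is a mosquito. The usual mammalian choice, the EMCV IRES, generally works poorly in insect cells. An insect virus IRES could do better, but no activity in Anopheles has been stated. If internal initiation is weak, choosing fluorescent lines enriches for insertions that express the reporter another way. A host exon might splice to a cryptic acceptor near the reporter start, producing an in-frame fusion, or transcription might begin within the cassette under a nearby enhancer. Either message could lack the linker while coexisting with the correctly spliced but poorly translated one. Both could also follow the host gene's expression pattern, so plausible fluorescence would not distinguish them.

The service should therefore move its reverse-transcription and nested primers into the reporter coding sequence and sequence all distinct products, which should fit within three weeks. Recovering only the intact structure would support it as the likely source, whereas multiple forms should be reported without attribution. On the linker result alone, the report can state that the host exon splices to the cassette, but naming the full message as the cause of fluorescence carries a real risk of being wrong.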